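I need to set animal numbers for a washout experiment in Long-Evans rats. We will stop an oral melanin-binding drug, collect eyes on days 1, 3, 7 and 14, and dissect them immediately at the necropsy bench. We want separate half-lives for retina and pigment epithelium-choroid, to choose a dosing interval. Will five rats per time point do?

Before counting rats, I notice that we are accepting a difficult separation to spare the sample any treatment. People often pay for such workarounds without testing whether the signal needs them, and it may be much tougher than the specimen. Spiders shelved for years in strong ethanol can still supply RNA for sequencing, probably helped by dehydration, so collecting new ones may be wasted effort.

Our workaround is unfixed dissection, which leaves pigment on the retina. If the pigment holds its drug longer, it will increasingly dominate the late samples and lengthen the apparent retinal half-life. We might then dose too seldom, and extra replicates wouldn't help.

A short spell in formalin frees the retina more cleanly, and pigmented eyes appear to keep most of their drug. That is unexplained and little tested, and albino eyes may keep only half.

So I'll book a few pilot rats for early and late washout, comparing one fixed eye with its fresh partner as undivided posterior tissue. If recovery holds, we'll draw the fluids in situ, fix for 90 minutes in 2 mL of 10% neutral buffered formalin, and peel. The scatter among those retinas will set the group size.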